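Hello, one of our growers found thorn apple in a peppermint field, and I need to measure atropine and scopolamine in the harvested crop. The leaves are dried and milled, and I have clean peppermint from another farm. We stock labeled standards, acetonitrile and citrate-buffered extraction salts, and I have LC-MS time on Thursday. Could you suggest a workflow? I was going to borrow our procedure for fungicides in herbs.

Your citrate salts hold the pH around 5 to 5.5, where both targets are more than 99% ionized. A fungicide procedure normally starts by wetting dry herbs, which creates a water layer that can carry those ions to waste. In spiked tea, wetting costs considerable signal. Peppermint needs its own confirmation, so here is my plan.

1. Weigh 2.5 g, add labeled standards, and keep it dry.
2. Vortex with 20 mL of acetonitrile alone, then shake for 30 minutes.
3. Mix in 1.6 g of salts and spin for five minutes at 3,600 × g.
4. Treat 6 mL with 150 mg of primary secondary amine and 900 mg of magnesium sulfate, then spin again.
5. Dry down 5 mL, take it up in 250 µL of methanol, and filter.

First run fortified clean peppermint with and without water, holding acetonitrile constant. Let raw peak sizes decide, because labeled standards disappear along with the analytes and mask losses. Thorn apple particles may be harder to extract than spikes, so verify the suspect crop with acidified aqueous methanol too.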